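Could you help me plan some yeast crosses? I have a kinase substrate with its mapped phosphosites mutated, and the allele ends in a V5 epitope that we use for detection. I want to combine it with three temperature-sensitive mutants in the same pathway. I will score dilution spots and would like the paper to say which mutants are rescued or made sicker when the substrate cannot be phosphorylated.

Begin by making the allele without V5, because crossing your present strain tests the tag and its background along with the substitutions. Introduce only the substitutions at the native locus, in your three mutants' background. Delitto perfetto is one workable route. Sequence the result and make the crosses.

I ask because untagged net1-6cdk rescues several mitotic exit mutants in W303 yeast, while a Myc-tagged version reportedly makes two of them sicker.

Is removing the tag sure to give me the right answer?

No, not by itself. The Net1 reversal may come from the tag, but it may come from a hidden strain difference, which is why the backgrounds must match. Nor is it established that other genes or tags show a reversal. Yours may agree perfectly.

To find out, spot untagged and V5 doubles of the same background beside the singles, at temperatures that expose both rescue and worsening. If they agree, V5 isn't deciding the interaction. If they don't, add V5-tagged wild type and independent isolates. Write the paper's claim from the untagged allele.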